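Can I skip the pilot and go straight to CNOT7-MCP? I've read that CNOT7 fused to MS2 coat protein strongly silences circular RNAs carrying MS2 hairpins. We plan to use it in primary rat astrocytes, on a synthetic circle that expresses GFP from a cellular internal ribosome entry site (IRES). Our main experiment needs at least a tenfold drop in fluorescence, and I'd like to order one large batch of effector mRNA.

No. CNOT7 is a good first candidate, but strong repression has not been established with your IRES, your payload or primary cells, and your experiment depends on the size of the drop.

You are right not to dismiss it for lack of a tail. In cultured human cells, tethered CNOT7 or DCP1A reduces luciferase from a synthetic circle with the encephalomyocarditis virus IRES by more than 90%. Test both in a small comparison.

1. Make your GFP circle with six hairpins and without any, plus a hairpin-free reference circle encoding a red fluorescent protein. Permuted group I introns will circularize them.
2. Heat 20 µg of each in 86 µl water for 3 minutes at 65 °C and chill. Digest in reaction buffer at 37 °C with 20 U RNase R for 15 minutes, then a further 10 U for 15 minutes, and purify.
3. Make small batches of CNOT7, DCP1A, YTHDF2 and Flag fusions as capped, tailed mRNA containing 5-methylcytidine and pseudouridine. Flag is the negative control. Catalytically dead CNOT7 still represses and would give a misleading baseline.
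4. Plate astrocytes at your normal density in a 96-well plate. The next day, transfect each fusion with each target, starting with 100 ng total at 6:1:1 effector, target and reference.
5. Measure fluorescence after 48 hours and subtract background. Divide each green/red ratio by the mean Flag-MCP ratio for that target to get the remaining output.
6. Inspect raw hairpin-free fluorescence. If it also drops, cut the dose and check toxicity. If no fusion represses, check that the fusions are expressed and review where the hairpins sit.

Order the large batch of the strongest hairpin-dependent repressor once it brings remaining output to 0.1 or less in your astrocytes.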